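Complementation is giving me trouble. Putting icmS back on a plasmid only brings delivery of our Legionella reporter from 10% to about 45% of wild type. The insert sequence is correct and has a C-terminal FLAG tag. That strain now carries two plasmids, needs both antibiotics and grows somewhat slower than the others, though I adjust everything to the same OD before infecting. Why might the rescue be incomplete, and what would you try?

My best bet is the second plasmid, given the slower growth. The quickest test is to put the empty vector into both your wild-type and mutant reporter strains and grow everything with both antibiotics. If wild type falls to about half, your rescue is essentially complete.

I'd consider the causes in this order:

1. The extra plasmid may lower reporter levels or shift the growth phase, which matching OD doesn't correct. Blot the reporter, harvest each culture at the same stage of its own growth curve, and plate with and without each antibiotic to check retention. Check the replicons too, because many Legionella vectors are RSF1010 derivatives and are incompatible with each other. Their mobilization functions can also compete with Dot/Icm delivery, so use a mobilization-deficient version.
2. The FLAG tag may interfere, since IcmS is small and must bind IcmW and DotL. Compare untagged icmS in the same vector, and start that cloning now.
3. The IcmS level may be wrong. Titrate the inducer if there is one (0, 0.01, 0.1 and 1 mM for IPTG), or use the native promoter. Without IcmS, DotL is degraded on entry into stationary phase, lowering delivery generally, and a weakly complemented strain might share that problem. If your reporter is inducible, harvest all strains in late exponential phase and see whether the gap narrows.

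If none of this helps, restore untagged icmS at its chromosomal locus, which removes burden, tag and dosage together. A defect that survives that repair points to a secondary mutation, and I would then remake the deletion.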